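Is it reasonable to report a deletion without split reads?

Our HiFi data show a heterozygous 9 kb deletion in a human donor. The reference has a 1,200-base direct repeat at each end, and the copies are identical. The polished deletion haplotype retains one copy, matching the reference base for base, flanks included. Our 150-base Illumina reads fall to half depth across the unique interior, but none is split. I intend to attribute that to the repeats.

Your retained copy matches the reference exactly and is eight times longer than a read. No 150-base read can reach both unique flanks, so none could align better by splitting.

Missing split reads need further investigation when a junction might be distinctive, because such junctions often lack correctly sequenced reads, especially in tandem duplications. Your polished allele already shows that even flawless reads would match the reference.

Go ahead and attribute the absence to repeat identity. Report the deletion using the long reads and the halved depth, placing the breakpoint somewhere within the repeat.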